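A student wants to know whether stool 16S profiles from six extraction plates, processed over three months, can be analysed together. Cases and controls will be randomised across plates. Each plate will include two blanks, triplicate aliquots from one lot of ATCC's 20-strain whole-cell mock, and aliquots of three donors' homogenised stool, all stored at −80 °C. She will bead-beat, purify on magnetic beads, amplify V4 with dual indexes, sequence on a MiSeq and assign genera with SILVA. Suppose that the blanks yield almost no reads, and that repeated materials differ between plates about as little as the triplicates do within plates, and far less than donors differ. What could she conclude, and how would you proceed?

A 16S profile reflects whichever DNA is released, amplified and assigned to a sample, so the question is whether plates could agree while concealing a real processing difference.

Shared reagent contamination could make plates look alike, but nearly empty blanks argue against it, and stool supplies enough bacterial DNA to swamp trace background. Two blanks cannot exclude occasional transfer between wells. However, widespread transfer or index misassignment should also put reads in the blanks and unexpected stool genera in the mock.

Agreement could also arise from an assay too insensitive to distinguish anything. The clear separation of donors rules against that. A mock alone might miss variation caused by stool inhibitors or matrix-dependent lysis, but the homogenised stools cover those effects, and the whole-cell mock passes through bead-beating too. If extraction or storage had drifted appreciably over three months, repeated materials should differ more between plates than triplicates do within them. They do not.

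A bias common to every plate, such as poor lysis of a tough genus or a primer mismatch, would survive these comparisons. That limits claims about true abundance but does not prevent pooling. Likewise, three donors cannot represent every rare genus, and a disease effect may be much smaller than differences between donors. Here the comparison with within-plate variation is reassuring, and randomisation makes any remaining plate effect more likely to add noise than to imitate disease.

She could conclude with good confidence that plate effects are small at genus level for the taxa well represented in these controls. The risk that pooling will mislead appears low, and she should go ahead as planned and analyse the six plates together.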